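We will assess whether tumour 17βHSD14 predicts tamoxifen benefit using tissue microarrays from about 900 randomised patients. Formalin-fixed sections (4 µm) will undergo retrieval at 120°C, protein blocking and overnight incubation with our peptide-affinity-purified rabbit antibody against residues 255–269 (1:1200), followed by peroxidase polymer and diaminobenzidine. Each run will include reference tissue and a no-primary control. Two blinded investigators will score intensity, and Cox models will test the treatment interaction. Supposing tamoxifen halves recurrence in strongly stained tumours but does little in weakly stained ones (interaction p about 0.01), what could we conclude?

The interpretation depends on what deposits the brown product. Polymer detection avoids endogenous biotin, which heat retrieval can unmask, while the no-primary control reveals endogenous peroxidase and polymer sticking. Retrieval at 120°C can alter staining, but it suits a linear peptide epitope and is applied equally to both treatment arms.

The primary antibody could bind something else, which omitting it cannot test. Affinity purification, protein blocking and high dilution all make general stickiness unlikely to dominate. Background unrelated to tumour biology would also tend to blur an interaction. To create this result, off-target binding would have to drive the scores and itself track tamoxifen sensitivity. That is possible for a cross-reacting protein, but nothing described points to one.

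Staining might also track oestrogen receptor status, through biology or through fixation quality. This would matter if the weakly stained group contained many receptor-negative tumours, and it is readily checked by restricting the analysis to receptor-positive patients.

With randomised treatment, blinded scoring and a prespecified cutoff, the result would support tumour 17βHSD14 staining as a predictor of tamoxifen benefit, with recurrence roughly halved in strong stainers and little demonstrated benefit in weak ones. The likeliest reading is that staining reflects the intended protein, which fixed knockout and expressing cell pellets could confirm. It would not show that the enzyme causes the response, and withholding tamoxifen would require independent validation.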